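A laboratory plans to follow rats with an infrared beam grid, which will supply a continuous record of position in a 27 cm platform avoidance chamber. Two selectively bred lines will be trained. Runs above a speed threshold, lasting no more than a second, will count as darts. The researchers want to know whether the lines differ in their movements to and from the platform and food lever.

**Why is it insufficient to list the zones touched during each dart?**

That list shows where the rat was fast and omits where it was just before and afterwards, whether beams or cameras supply the positions. In this task, adding a second at each end can make a large group difference in darts touching one goal undetectable. It can also produce differences not previously seen.

**Would a change with added track prove that the darts were fragments of trips?**

No. That is one candidate explanation, and another is that the added time links distinct movements. Calling a dart part of a trip requires a position record showing one unbroken passage between the goals.

**What should the researchers calculate and publish?**

They should code each dart as platform, lever, both or neither from onset to offset, then recode it from 1 s before onset through 1 s after offset. They should compare the lines under each coding and publish the two analyses together, spelling out which conclusions are shared and which are not.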